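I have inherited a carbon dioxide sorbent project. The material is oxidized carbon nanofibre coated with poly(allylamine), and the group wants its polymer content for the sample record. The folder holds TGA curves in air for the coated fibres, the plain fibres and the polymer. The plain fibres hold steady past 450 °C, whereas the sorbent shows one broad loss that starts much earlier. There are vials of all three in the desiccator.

I could call that broad loss polymer, but only if the fibres stay intact underneath it. Oxidized carbon nanotubes seem to burn together with polyamine coatings, enough to double or triple the apparent loading. I don't know that nanofibres do the same, but they are also oxidized carbon, and I see no separate steps. My plain-fibre curve cannot settle it, because those fibres never touched the amine.

I will measure nitrogen instead. After washing out loose polymer and any nitrogenous solvent, I will dry the sorbent well and submit it for replicate CHN analysis with the plain fibres and the same form of poly(allylamine) that was applied. The hydrochloride would be the wrong reference for a free-base coating.

The polymer percentage is 100 × (N_sorbent − N_fibres)/(N_polymer − N_fibres), assuming that binding leaves the polymer's composition unchanged. Some carbon fibres are already rich in nitrogen, so I need the gain to stand well clear of the scatter. If the thermal loss far exceeds this loading plus the fibres' own contribution, my fibres are probably burning early too.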